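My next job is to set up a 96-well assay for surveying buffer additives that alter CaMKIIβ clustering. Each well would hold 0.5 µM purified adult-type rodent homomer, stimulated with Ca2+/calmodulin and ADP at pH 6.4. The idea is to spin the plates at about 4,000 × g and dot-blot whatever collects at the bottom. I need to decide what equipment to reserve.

Normally I would validate the plate spin with CaMKIIα and carry on, but that would tell me nothing about recovering β. Even 16,000 × g barely reveals induced β pelleting in tubes, while 100,000 × g shows it clearly. A gentler plate spin is unlikely to do better, and every additive could look inert.

I can still mix pre-cleared kinase in plates. I will then transfer induced reactions and their non-induced partners to ultracentrifuge tubes, spin at 100,000 × g for 30 min at 4 °C, and compare their pellets. I am reserving the ultracentrifuge.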